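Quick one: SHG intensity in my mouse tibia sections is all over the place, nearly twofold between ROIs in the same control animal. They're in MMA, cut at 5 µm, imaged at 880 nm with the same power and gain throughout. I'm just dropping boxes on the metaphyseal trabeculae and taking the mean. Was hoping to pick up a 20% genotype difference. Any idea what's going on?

My best bet is collagen orientation relative to the laser polarization. SHG depends strongly on that angle, and trabeculae run in all directions, so a linearly polarized beam can easily give twofold differences in identical matrix. To check, image one trabecula while turning the polarization or the slide in 30° steps through 180°. If bright and dim regions trade places, that's your main problem.

The fix is circular polarization, using a quarter-wave plate suitable for 880 nm. Adjust it until power through a rotating polarizer after the objective is nearly constant, since dichroics distort polarization. Alternatively, average images at six linear polarization angles from 0° to 150°. Fibrils pointing out of the section will still be dim, so keep the cutting plane consistent.

Next, look at what's in your boxes. Marrow and calcified cartilage cores both lower the mean, and cartilage increases toward the growth plate. If the dim boxes contain more of either, trace bone matrix alone, using transmitted light or autofluorescence as your guide. Sample a fixed band of secondary spongiosa, say 0.5 to 1.5 mm below the plate. If the bright boxes include a thin bright rim, it may be osteoid, which can outshine mineralized bone in thin undecalcified sections. Check with von Kossa on the same section after imaging, and measure it separately.

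Focus also matters at 5 µm, because slight tilt or wrinkling takes tissue out of the focal plane. If refocusing rescues dim areas, collect stacks at 1 µm steps through the whole section and sum them after background subtraction. Differences between whole sections point more toward thickness or laser drift, so image a reference section each session.

Then average about ten ROIs on each of three sections per mouse, blinded, and treat the mouse as your n. With a between-animal CV of 15%, you need about ten per genotype to detect 20% at 80% power. If it stays nearer 25%, you need about 25, and I'd switch to a more direct measure, such as hydroxyproline for collagen content or polarization-resolved SHG for organization.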